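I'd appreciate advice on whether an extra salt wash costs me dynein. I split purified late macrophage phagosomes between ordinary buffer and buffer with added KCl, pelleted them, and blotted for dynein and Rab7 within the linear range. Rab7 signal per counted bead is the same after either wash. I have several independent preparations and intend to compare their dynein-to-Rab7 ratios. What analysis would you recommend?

Go ahead with those ratios. Relative to control, each equals the fraction of dynein retained divided by the fraction of Rab7 retained. Your Rab7 per bead is unchanged, so the denominator is one and the ratio reports dynein retention directly.

Trouble comes when a treatment removes the reference. Brief cholesterol extraction from isolated late phagosomes can take away about half of both Rab7 and flotillin while dynein remains, more evenly spread. Dynein then seems to double, and transport can decline despite a full set of motors. That pattern is not consistent across laboratories, so check retention per bead if you ever add an extraction.

For the salt wash, subtract local background from each band and divide dynein by Rab7 in each lane. Divide the salt value by the buffer value from the same preparation, then plot these paired results with a confidence interval. A value near one indicates that dynein survives the wash, while a value reliably below one means you are losing some.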